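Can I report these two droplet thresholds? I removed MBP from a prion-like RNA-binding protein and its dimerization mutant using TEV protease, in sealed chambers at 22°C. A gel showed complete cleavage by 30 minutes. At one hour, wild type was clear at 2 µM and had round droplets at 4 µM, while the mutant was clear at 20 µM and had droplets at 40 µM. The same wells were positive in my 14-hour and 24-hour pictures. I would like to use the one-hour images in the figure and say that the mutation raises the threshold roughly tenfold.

Yes, go ahead. One-hour images become misleading when a weakly interacting protein is slow to condense. Such a protein can stay clear for 10 to 12 hours after its tag is gone, even at concentrations that eventually give droplets. The boundary then moves downward overnight, and the early pictures exaggerate the mutation's effect.

Your boundaries were the same at 1, 14 and 24 hours, so neither construct shows that delay. The early images represent your result fairly, and you can keep scoring these two proteins at one hour under these conditions.

Report each threshold as the interval between the highest clear concentration and the lowest with droplets. That gives 2 to 4 µM for wild type and 20 to 40 µM for the mutant. Roughly tenfold is a reasonable summary, although your spacing allows anything from fivefold (20/4) to twentyfold (40/2). Call the values apparent thresholds, give the buffer, temperature and imaging time, and mention in the legend that the scores were unchanged the next day.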